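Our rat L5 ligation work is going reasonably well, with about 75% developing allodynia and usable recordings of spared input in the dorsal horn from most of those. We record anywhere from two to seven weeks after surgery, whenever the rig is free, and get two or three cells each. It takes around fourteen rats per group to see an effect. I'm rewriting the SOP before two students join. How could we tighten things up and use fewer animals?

Narrow the recording window first. Your 75% success rate is reasonable, but two to seven weeks spans changing pain mechanisms and probably adds variance. L5 can also grow around the ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four, so later input may not all be spared. Book the rig first, then schedule surgery so recordings fall at, say, days 10 to 14.

I'd also put these in the SOP:

1. Define inclusion before treatment, for example a 50% withdrawal threshold below 4 g on two days, following habituation and two baselines. Report all exclusions.
2. Standardize the cells by segment, depth, response class and receptive field on the paw, and fix the stimuli, anesthetic level and temperature.
3. Record before and after treatment in the same cell wherever possible. For acute drugs, this is often the biggest saving.
4. Aim for four to six cells per rat for group comparisons, using a multielectrode probe if available. Analyze with rat as a random effect, since extra cells aren't independent and give diminishing returns.
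5. Randomize in small blocks, blind the recorder, and balance groups across surgeons.
6. Train the students on cadavers, then supervised surgeries, until they approach your success rate. Confirm the ligation level at every necropsy, and inspect the ligature's ventral side under magnification for translucent regrowth, which may vary with technique.

If you must record later, recut L5 and any regrowth at the injury site to isolate spared input. Compare responses before and after, since this can also remove spontaneous L5 drive.

Before reducing group size, reanalyze your existing data with time since surgery as a covariate to see how much scatter it explains. A 20% reduction in standard deviation would take you from fourteen rats to about nine or ten at the same power.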